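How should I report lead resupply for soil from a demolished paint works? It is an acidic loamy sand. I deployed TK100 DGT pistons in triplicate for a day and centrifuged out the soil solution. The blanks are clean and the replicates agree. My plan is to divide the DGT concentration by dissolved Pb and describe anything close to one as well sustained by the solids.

Reading that ratio as resupply is standard, but it assumes the piston leaves soil chemistry otherwise alone. TK100 releases acid, which appears to liberate sorbed Pb. Blanks and replicates cannot reveal this. The ratio may be inflated about threefold, or nearer tenfold in weakly buffered sand like yours.

Repeat the deployment with Chelex and report that cDGT/csolution instead. Don't just divide by a correction factor, since the excess varies among soils. The acid explanation is unconfirmed, so compare pH beneath the piston with bulk pH. Save TK100 for strontium and isotope ratios.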